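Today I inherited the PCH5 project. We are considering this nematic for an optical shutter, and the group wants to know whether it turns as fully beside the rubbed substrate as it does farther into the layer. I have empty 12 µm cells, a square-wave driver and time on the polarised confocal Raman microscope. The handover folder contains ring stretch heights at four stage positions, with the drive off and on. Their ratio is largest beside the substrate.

I cannot conclude much from those heights. Turning the molecules changes the refractive index, which displaces and deforms the focus even when the stage stays still. The effect on the signal varies with depth, so it could produce most of that pattern. Above all, I need an internal reference in every spectrum.

First, I will rotate the laser polarisation on a uniformly aligned, untwisted PCH5 cell and look for a band that holds steady while the ring stretch oscillates. The 625 cm⁻¹ band serves in 5CB, but I cannot assume it transfers. An orientation-dependent reference would invalidate the correction. If nothing qualifies, I will report that the raw ratios cannot establish different reorientation.

Second, I will measure through a thin coverslip with a small pinhole, around 25 µm, because thick glass and wide pinholes blur layers together.

Third, I will mark the interface with roughly 1 mM [Fe(bipy)₃](BArF)₂ in a 0.5 µm PMMA alignment layer. Under 532 nm excitation, its 1486 cm⁻¹ band peaks at the interface, and a change on switching reveals a focus change. It only tracks focus, since my reference must share the liquid crystal's sampled volume.

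Fourth, with polarisation along the rubbing direction, I will record the ring stretch S and reference N in both states at each depth. I want R = (S_off/N_off)/(S_on/N_on), which removes the optical factor N_off/N_on from the raw ratio.

Fifth, I will compare R across depths, carrying through the noise in N. A difference that disappears was optical, while one that persists supports unequal turning. I will judge starting order separately from field-off S/N, and check that driven spectra at 0° and 90° coincide, as they should for alignment along the viewing axis.

Even matching values could hide an anchored layer thinner than my resolution. The method's evidence is also narrow, so I must measure the optical factor in these cells myself.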